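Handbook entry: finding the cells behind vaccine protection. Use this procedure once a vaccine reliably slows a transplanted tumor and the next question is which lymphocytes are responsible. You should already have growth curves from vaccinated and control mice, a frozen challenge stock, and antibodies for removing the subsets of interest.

1. Stain the challenge stock with every depleting clone before ordering mice. Tumors can carry markers of other lineages, and an antibody that attacks the tumor can hide lost immunity. Include Fc block, a viability dye, an isotype control and splenocytes as a positive control.
2. Repeat on tumor from untreated mice, gating out host lymphocytes, because expression can change in vivo.
3. Compare antibody with isotype in unvaccinated mice. Slower growth reveals an effect independent of vaccination.
4. If the tumor is positive, use a validated target-knockout line, or transfer negatively selected T cells from vaccinated or control donors, with and without the subset. Both avoid exposing a susceptible tumor, whereas depleting earlier may leave antibody circulating at challenge.
5. If it is negative, cross vaccine or control with antibody or isotype. Protection is mean log burden in controls minus that in vaccinated mice, and its fall under depletion measures the subset's contribution.
6. Record unchanged or improved protection as "role undetermined" unless direct action is excluded. Confirming host cell depletion cannot exclude it.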